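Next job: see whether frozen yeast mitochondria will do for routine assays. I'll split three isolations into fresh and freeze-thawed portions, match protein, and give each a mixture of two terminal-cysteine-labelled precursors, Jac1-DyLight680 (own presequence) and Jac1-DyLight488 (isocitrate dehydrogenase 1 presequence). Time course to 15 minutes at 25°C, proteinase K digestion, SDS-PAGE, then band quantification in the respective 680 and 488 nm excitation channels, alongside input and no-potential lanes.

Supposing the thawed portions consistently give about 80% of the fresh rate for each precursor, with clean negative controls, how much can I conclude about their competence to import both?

My first thought is that both precursors mature into Jac1 of nearly the same size, so I'm relying on colour to tell them apart. If one dye registered in the other's channel, a precursor that imported well could hide one that had failed, and both would show the same 80%. For that to happen, though, leakage would have to supply most of the signal in one channel. These dyes are separated by roughly 200 nm in both excitation and emission, and each is excited separately, so I'd expect negligible leakage at comparable loadings. A lane of each precursor alone would confirm that, but I don't see it changing the reading.

Next I wonder what the missing 20% represents. Thawing could rupture some mitochondria, letting proteinase K reach imported protein, or it could slightly weaken the potential in all of them. Either could plausibly produce a loss this size, and matching protein wouldn't distinguish them. But neither would make incompetent mitochondria look competent, since protected signal that grows with time and disappears without a potential requires real import. For routine assays, the usable activity per milligram is what I care about anyway.

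So, taking rates from the early, linear part of each curve, I'd conclude that the thawed mitochondria remain competent to import both precursors, at about 80% of the fresh rate, with no sign that freezing affects one presequence more than the other. That is good enough for routine work with these substrates, provided comparisons use aliquots frozen and thawed once in the same way. Both constructs carry the same passenger through the TOM and TIM23 pathway, so I'd test carriers or intermembrane-space substrates separately before extending the claim to them.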